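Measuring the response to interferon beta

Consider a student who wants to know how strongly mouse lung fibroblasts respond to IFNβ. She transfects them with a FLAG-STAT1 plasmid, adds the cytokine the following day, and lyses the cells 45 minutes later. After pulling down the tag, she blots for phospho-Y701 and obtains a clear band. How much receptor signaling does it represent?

She cannot tell yet. Transient overexpression alone can cause STAT1 Y701 phosphorylation, even without the receptor subunit IFNAR1. Such background shrinks apparent induction and hides signaling defects. The evidence is limited, and other systems remain interferon-dependent for unknown reasons, so she must test hers. She should transfect wild-type and IFNAR1-knockout cells, run both untreated and treated, and compare phospho-Y701 divided by total STAT1. Receptor signaling raises this ratio only in wild-type cells. A band persisting in knockouts cannot be blamed on type I interferon released after transfection.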